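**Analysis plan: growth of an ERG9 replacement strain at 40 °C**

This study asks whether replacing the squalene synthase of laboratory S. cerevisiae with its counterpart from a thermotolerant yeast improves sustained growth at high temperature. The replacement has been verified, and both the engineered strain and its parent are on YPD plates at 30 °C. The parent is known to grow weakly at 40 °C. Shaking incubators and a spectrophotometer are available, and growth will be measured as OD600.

Both strains will be diluted to OD600 0.1 every 24 hours for seven passages at 40 °C, and the comparison will rest on the late, stable passages. A single curve taken just after the move from 30 °C could miss a real improvement, because strains may behave alike for a day or two. The proposed explanation, still unproven, is that cells initially depend on enzymes and lipids they already contain. That stock roughly halves per cell with each doubling, and regular dilution keeps the doublings coming.

1. **Replicates.** We will pick five colonies per strain into separate YPD precultures at 30 °C. Each resulting lineage is one experimental unit.
2. **Conditions.** Cultures will begin at OD600 0.1 in 20 mL of YPD at 200 rpm, with temperature deviations limited to 0.5 °C.
3. **Transfers.** After each daily reading, we will take a volume in mL equal to 0.1 × 20 / measured OD600 and make it up to 20 mL with fresh YPD.
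4. **Stopping rule.** A lack of separation in the opening passages will not end the work. The delay for this replacement is unknown, so we will graph every passage and continue beyond the seventh if either strain's densities are still rising or falling. Significance will play no part in this choice.
5. **Primary test.** Because consecutive passages are dependent, we will reduce each lineage to its mean 24-hour density over the last three. A two-sided Welch's t-test will compare the strains on these means.
6. **Checks.** We will look for a lead shared among lineages and maintained from day to day. An abrupt gain in only one will be treated as a possible mutation and followed up with independent transformants. Parallel passages at 30 °C will test heat specificity.

Conclusions will concern sustained 24-hour density at 40 °C. Any claim about growth rate will require a full curve from a late passage.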